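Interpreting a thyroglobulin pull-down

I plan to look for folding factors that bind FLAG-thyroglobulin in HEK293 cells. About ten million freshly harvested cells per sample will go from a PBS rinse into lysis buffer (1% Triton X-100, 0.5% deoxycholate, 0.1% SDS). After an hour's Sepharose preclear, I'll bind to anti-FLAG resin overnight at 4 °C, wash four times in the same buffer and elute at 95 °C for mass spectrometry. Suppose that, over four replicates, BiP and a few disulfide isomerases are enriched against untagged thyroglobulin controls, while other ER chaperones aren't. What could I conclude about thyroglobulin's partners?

Mass spectrometry here detects whatever remains on the resin after lysis, overnight incubation and four washes in a mixture containing deoxycholate and SDS. Nothing has been crosslinked. Many chaperones hold clients for seconds to minutes, and even allowing for slower release in the cold, dilution and detergent give them ample opportunity to leave. A true transient partner and a non-partner would therefore both appear unenriched.

The survivors fit this selection. BiP grips clients tightly in its ADP-bound state, favoured once ATP is diluted, and disulfide isomerases can remain covalently attached through mixed disulfides. Losses are thus likely large enough to shape the whole list.

Some binding could also arise after lysis, since detergent exposes hydrophobic segments and unblocked thiols can exchange. The untagged control removes resin background but not this effect. It is probably the smaller concern, as these proteins are expected partners of a large, disulfide-rich secretory protein.

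The result would support BiP and those isomerases as detergent-resistant associates of thyroglobulin, but would not show that other chaperones are uninvolved. To survey folding partners, treat intact cells with a permeant, cleavable crosslinker such as DSP (roughly 0.5 mM), quench, block thiols with N-ethylmaleimide before lysis, and process untagged controls identically.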